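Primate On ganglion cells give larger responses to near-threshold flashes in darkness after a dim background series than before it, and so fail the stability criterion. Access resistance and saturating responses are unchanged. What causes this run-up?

Most likely it's a lasting aftereffect of the backgrounds. In darkness, near-threshold On signals pass through a thresholding nonlinearity that appears weaker after light exposure, even with negligible bleaching. That enlarges them without changing saturated responses, so stable cells can fail your criterion.

Collect all dark responses before any background, and use only those for dark normalization. Judge stability from saturating responses plus a fixed flash on a repeated background near 0.05 R*/rod/s, where weak responses scale linearly. That level suits On parasols, so check linearity and repeatability in other types.

To separate the possibilities, likeliest first:

1. Test light history by delaying the backgrounds in a fresh piece. An increase tied to exposure supports an aftereffect.
2. If responses grow during the delay, suspect continuing dark adaptation or equilibration, and wait for a plateau.
3. If they track bath temperature or flow, stabilize those.

The aftereffect's duration is uncertain. Follow recovery for 20 to 30 minutes, and unless it is complete, use a fresh piece per series when dark gain matters.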